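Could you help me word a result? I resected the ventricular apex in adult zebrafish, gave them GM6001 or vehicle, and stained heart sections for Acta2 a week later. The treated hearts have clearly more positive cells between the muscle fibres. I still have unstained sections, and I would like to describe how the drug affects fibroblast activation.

Such staining arises because broad metalloproteinase inhibition increases interstitial Acta2+ cells that lack a col1a2 fibroblast reporter. After resection, zebrafish fibroblasts themselves induce postnb and fn1a/b without detectably raising acta2. Write "more interstitial Acta2+ cells of undetermined identity", explain that this does not demonstrate fibroblast activation, and avoid even "myofibroblast-like".

The evidence rests on one reporter, so co-label your spare sections for fibroblasts, endothelium and Acta2. Excluding vessels, calculate the fraction of Acta2+ cells that are fibroblasts, expecting almost none. Judge activation by fibroblast abundance and their postnb and fn1a/b expression.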